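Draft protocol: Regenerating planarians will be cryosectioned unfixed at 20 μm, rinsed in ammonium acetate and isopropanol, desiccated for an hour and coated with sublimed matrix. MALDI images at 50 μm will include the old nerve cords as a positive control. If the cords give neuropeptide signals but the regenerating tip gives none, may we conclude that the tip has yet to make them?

Comments: General failure of ionization is the natural worry, but the cords control for that. However, you would be interpreting absence in a frail region after evaporating liquid from it. Receding liquid strains porous materials, and their weakest parts tend to give way first.

That strain is probably why planarian sections crack in a desiccator, as they do under nitrogen. Regenerating tissue can be lost, so even at 50 μm a blank tip could mean missing tissue. Supercritical CO₂ drying minimizes cracking and keeps neuropeptides detectable in position, so revise as follows.

1. Photograph each section before rinsing.
2. Move it from the isopropanol rinse, still wet, into isopropanol in a critical point dryer.
3. Fill slowly with liquid CO₂ and purge for 4 min.
4. Hold above 1200 psi and 31 °C for 4 min, then bleed slowly, keeping the chamber warm.
5. Photograph again, and report peptides as undetected only where the tip is intact.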